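A leaf soaked in streptomycin and exposed to bright light hangs on to its protective pigment, zeaxanthin, for longer than it should. The drug was only meant to stop photosystem repair, and the enzyme that removes the pigment is made elsewhere in the cell. Possibly that enzyme responds to the stalled repair.

The general point is that knowing a drug's target doesn't tell you what it leaves alone. Keep that in mind for a scheduling problem.

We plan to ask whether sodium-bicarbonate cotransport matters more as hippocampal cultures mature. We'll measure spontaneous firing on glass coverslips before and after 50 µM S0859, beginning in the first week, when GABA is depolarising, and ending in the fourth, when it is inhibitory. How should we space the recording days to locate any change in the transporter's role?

Each point on that curve is a drug difference, so it includes every affected process that influences firing. Cotransport is our photosystem repair, and GABA signalling is the pigment we assumed was untouched, although the mechanisms needn't be alike. Block GABA's action and you may quieten young cultures while exciting old ones. You could draw a beautiful developmental switch and give it to the wrong protein.

So don't fill the calendar yet. In mature cultures, 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes, and glutamatergic currents are spared. In young ones you need to check. At each age, puff 30 µM isoguvacine in tetrodotoxin before, during and after the drug. Wherever conductance drops, run a matching gabazine block. Then schedule your recordings around a transporter knockdown, confirming at each age that pH recovery is slowed and GABA-A conductance preserved.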